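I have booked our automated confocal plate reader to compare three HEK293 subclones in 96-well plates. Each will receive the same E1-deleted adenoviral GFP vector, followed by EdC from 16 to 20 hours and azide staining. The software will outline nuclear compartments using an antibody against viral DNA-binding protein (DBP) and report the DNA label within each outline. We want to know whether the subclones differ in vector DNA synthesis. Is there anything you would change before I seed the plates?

A quick run would suggest that all three subclones make hardly any vector DNA, and any ranking would probably reflect background. EdC fails to label adenoviral genomes usefully in HEK293 cells despite ongoing replication, whichever instrument reads the plate.

Keep your pulse window, but use 50 µM 5-vinyl-2′-deoxyuridine (VdU). Pair it with acridine orange–6-methyl-tetrazine (AO-6MT), whose intercalation gives it the reaction speed that ordinary tetrazine dyes lack. Acridine orange overlaps GFP, so change the reporter or measure its contribution in wells without probe.

After the pulse, give the wells 15 minutes in 3% paraformaldehyde, 10 in 25 mM ammonium chloride, and 5 in 0.5% Triton X-100. Put DBP in the far-red channel, and finish with freshly prepared 50 µM AO-6MT in PBS at 37°C for 4 hours.

Pilot each subclone first, including lower VdU doses and an infectious-yield check against unlabeled cultures. Intensity inside DBP outlines must exceed that in infected, probed wells lacking VdU. If one subclone stays dark while a positive control stains, suspect incorporation before concluding that it replicates poorly.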